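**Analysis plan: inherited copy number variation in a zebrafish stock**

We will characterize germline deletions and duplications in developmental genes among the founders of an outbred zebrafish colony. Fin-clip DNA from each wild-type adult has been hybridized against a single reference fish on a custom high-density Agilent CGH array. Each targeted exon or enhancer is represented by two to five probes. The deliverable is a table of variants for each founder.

With only two to five probes per element, many real variants will score barely above ADM-2 threshold 6. Scores scale with the square root of probe number, so wide, low-amplitude artifacts may top 8. Raising the threshold could forfeit about half the true variants with little improvement in precision. We will therefore control false calls through probe amplitude.

**Detection.** We will use threshold 6 with centralization and GC correction, without Fuzzy Zero. Candidates will need at least two probes and an absolute mean log2 ratio greater than 0.3.

**Selection.** One third or more of a candidate's probes must reach +0.5 (gain) or −0.8 (loss), near the single-copy expectations of +0.58 and −1. Three-probe candidates will need two such probes. Suspected mosaics will be analysed separately without these amplitude filters.

**Review.** Two people will assess all profiles, called or not, against flanking probes and background noise. Reported variants will be confirmed by qPCR.

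**Calibration.** Support for these cutoffs is slim and comes from human samples. Before fixing them, we will check how many qPCR-confirmed and refuted small calls each option keeps.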